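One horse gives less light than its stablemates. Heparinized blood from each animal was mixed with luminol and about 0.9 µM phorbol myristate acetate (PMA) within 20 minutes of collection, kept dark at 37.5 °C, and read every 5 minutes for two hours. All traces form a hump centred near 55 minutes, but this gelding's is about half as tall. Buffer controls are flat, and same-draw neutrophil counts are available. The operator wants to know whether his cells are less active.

The light comes from luminol reacting with oxidants made by stimulated neutrophils, so it depends on cell number, activity per cell and time since stimulation.

Timing produces falsely low results when equine blood is stopped at 30 minutes, on a schedule suited to mammals that peak at 10–15 minutes. Under these conditions horses take about 50–60 minutes, and so require a run of 90 minutes or more. This run lasted two hours, and the gelding's trace rose and fell alongside the others. His peak was captured, and a longer recording is unnecessary.

Proceed with the ordinary correction. Divide each horse's readings by its own neutrophil count and replot them. If the gap closes, having fewer neutrophils explains the dimmer sample. If it remains, report lower output per neutrophil in this sample, with peak height and area as supporting summaries.

Note his age too, because output per cell appears to increase in older horses. Do not diagnose stress from a low curve, as that connection is still tentative.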